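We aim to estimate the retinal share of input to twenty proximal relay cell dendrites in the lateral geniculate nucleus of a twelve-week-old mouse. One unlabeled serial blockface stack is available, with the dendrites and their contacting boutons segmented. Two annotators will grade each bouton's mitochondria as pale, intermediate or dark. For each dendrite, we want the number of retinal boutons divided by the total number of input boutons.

Mitochondrial grade will serve only as an initial filter. Interneuron dendritic terminals (F2 boutons) can also be pale here, and their volumes overlap those of retinal boutons, so adding a size criterion would not secure the numerator.

Annotators will track every pale or intermediate bouton from its first section to its last. Those with both outgoing and incoming synapses will be scored as F2. To distinguish synapses from adhesion junctions, we will demand parallel membranes and docked presynaptic vesicles in a minimum of two adjacent sections. Incomplete boutons lacking a visible input will be unresolved.

As findings differ by laboratory, we will check the screen's effect on fully enclosed boutons from our triad-bearing dendrites. One annotator will compute the retinal share by pallor alone, and the other will recompute it after independently reassigning boutons that receive synapses. If the discrepancy would change our interpretation, we will attempt parent tracing to remove candidates arising from interneuron dendrites.

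For each dendrite, we will divide the pale boutons that pass by all input boutons and present that share as putatively retinal.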